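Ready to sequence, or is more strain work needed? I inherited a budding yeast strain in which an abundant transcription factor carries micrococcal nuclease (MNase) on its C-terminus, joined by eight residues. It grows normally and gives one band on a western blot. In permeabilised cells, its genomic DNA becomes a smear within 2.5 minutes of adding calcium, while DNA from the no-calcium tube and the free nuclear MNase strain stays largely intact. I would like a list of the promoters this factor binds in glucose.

Go ahead with the strain you have.

An eight-residue linker is a concern when the tagged terminus is held away from DNA, for example by another domain. The nuclease may then be unable to reach, and the fusion can give no cleavage despite normal growth and a clean blot. That is why about 33 residues is the default for a new construct.

Your gel settles the matter, however. The fusion cuts in a calcium-dependent way, well ahead of free MNase, so it does reach DNA. Short linkers work for some proteins, and you have no reason to rebuild this one.

Collect samples from 10 to 60 seconds after adding calcium, with matched free MNase samples. Choose the time with the best signal over background at known sites, probably 30–40 seconds. Digesting for minutes would raise background and add sites with weak motifs. Multiply the fragment-end counts at each base by genome size divided by mapped fragments, and subtract the control normalised in the same way. Then call peaks and assign them to promoters as usual.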